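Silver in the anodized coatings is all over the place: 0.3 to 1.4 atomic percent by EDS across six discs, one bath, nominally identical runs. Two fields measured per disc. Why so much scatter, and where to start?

My best bet is sampling. Silver often sits in anodized coatings as scattered particles, so two fields can give very different answers on identical discs. These levels are also low enough for short acquisitions to add considerable noise.

Start with the highest and lowest discs. Measure one field five times, then ten random fields on each at about 200 to 500 times magnification. Fix the voltage at around 15 kV, keep the working distance constant, and count for at least 100 live seconds. Compare silver against the substrate metal too, since unreliable oxygen values shift every normalized percentage.

If repeats of one field scatter, count longer and check the peak fit. If fields scatter but disc averages converge, you simply need more fields. Backscatter imaging should reveal any silver clusters as bright spots.

If the discs still differ, plot silver against run order. A trend suggests bath depletion, warming or settling, so use fresh, stirred, temperature-controlled electrolyte for each disc, protected from light and chloride. Irregular differences point toward electrical contact, electrode spacing or rinsing, so compare the voltage and current records and standardize the fixture.

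Should EDS remain ambiguous, digest the coatings from three discs and measure total silver by ICP, avoiding chloride contamination, which precipitates it.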